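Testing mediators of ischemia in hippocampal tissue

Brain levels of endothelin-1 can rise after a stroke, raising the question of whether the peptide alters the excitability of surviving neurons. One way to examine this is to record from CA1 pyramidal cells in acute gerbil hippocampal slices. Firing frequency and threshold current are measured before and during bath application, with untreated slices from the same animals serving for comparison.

The usable concentration is limited by the slice's vasculature. Although peptides are often applied in excess to overcome slow diffusion, endothelin-1 at 1 nM or higher can contract vessels, probably displacing tissue at the electrode. The resulting instability and loss of action potentials imitate strong inhibition. Vehicle cannot reproduce this artifact, and antagonists act on vessels as well as neurons, so neither control rules it out.

Begin with a 100 nM working solution. Additions of 25, 50 and 100 µL per 50 mL of bath yield 50, 100 and 200 pM. Expose a new slice to each while imaging a large vessel close to the cell. Adopt the highest concentration at which vessel diameter and tissue position stay constant and series resistance remains within 15% of baseline for 30 minutes. Measure excitability there, confirming that sufficient current still evokes spikes.

A value near 200 pM is a reasonable expectation, but its support is narrow and comes from mouse amygdala. The vascular limit, the responsible receptor and the direction of the response must each be established in hippocampus.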